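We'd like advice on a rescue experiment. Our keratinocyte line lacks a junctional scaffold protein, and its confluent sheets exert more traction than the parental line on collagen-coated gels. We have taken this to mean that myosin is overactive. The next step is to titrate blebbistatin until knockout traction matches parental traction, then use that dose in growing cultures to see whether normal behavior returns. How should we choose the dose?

Establish whether growing knockout cultures have any excess traction to rescue. Parental traction may fall two- to threefold as the last gaps seal. A knockout stuck between those levels would pull harder at confluence but more weakly beforehand, and blebbistatin would then push growing cultures further from normal.

Set up four conditions together: each genotype at roughly 80% coverage and fully sealed. Pilot the seeding so that all are ready on the same day, and use two or three gels apiece in three or more independent experiments.

Average root mean square traction beneath the cells per gel, then per experiment. Subtract ln(knockout/parental) at 80% from its value at confluence, and calculate a confidence interval across experiments. Above all, graph both genotypes' absolute traction against coverage. Check cell density too, as crowding may contribute.

Such reversals are thinly documented and may not apply here. If the knockout is higher in both states, titrate at the coverage you will use. If it stays flat, with tight intervals and above noise, while parental traction falls, aim to restore that fall.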